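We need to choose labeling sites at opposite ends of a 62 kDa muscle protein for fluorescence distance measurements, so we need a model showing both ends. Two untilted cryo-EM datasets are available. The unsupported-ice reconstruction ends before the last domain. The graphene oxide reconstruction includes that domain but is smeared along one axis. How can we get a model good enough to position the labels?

Tilting the graphene oxide grids is customary, but spends signal on views you may already have.

Unsupported ice can contain both partial and whole molecules. Abundant partial ones dominate the averages, absorbing rarer whole ones. Therefore, remove their classes from the full stack and repeat 2D classification with more classes; 3D classification may separate them less cleanly. Since different surfaces favor different orientations, recovered whole molecules may fill graphene oxide's gaps. Verify this, as precedent is slim, then refine both together before placing labels. Otherwise, try 30–35° tilts, whose benefit varies.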